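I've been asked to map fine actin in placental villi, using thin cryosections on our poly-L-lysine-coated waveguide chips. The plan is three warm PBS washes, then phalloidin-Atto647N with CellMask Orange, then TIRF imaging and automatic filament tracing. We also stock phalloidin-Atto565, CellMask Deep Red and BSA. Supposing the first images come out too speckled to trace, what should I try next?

My instinct would be to replace one reagent. But I would be judging that reagent from a mixture, and a fault seen in a mixture can belong to the combination. When it does, substituting a close relative tends to preserve it. I'm also imaging a very thin layer against the support, where stray material is lit most strongly.

The tempting culprit is Atto647N, with its reputation for sticking. If I moved to Atto565 and Deep Red, though, I would still be pairing phalloidin with CellMask. I would spend more tissue, keep the false actin signal, and perhaps decide that placenta doesn't suit the chips.

It is that pairing which leaves dense bright spots on waveguides, with either conjugate. Phalloidin alone doesn't, and nobody has established why. Blocking with BSA and reversing the staining order are both unproven.

So I'll separate the stains, putting adjacent sections on two chips that never share liquid. One gets phalloidin at about 1:100 and the other CellMask at 1:2,000, for 15 minutes each. The membrane dye binds the chip too, so I'll bleach through the waveguide until that background plateaus. Then I'll compare the phalloidin-only section with the co-stained one at identical settings. The speckles should be gone, and only if they persist will I look for another cause.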